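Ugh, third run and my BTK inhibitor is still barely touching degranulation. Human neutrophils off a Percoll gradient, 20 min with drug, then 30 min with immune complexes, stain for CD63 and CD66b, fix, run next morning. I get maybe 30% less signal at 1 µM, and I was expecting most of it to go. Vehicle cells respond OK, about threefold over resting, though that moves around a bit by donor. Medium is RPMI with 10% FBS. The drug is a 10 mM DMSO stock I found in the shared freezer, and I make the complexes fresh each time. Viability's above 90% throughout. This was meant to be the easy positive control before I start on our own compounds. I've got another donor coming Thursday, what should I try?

My first suspect is the freezer stock, since you don't know its age, handling or true concentration. For Thursday, make a fresh stock from powder or borrow a recently validated one. Ibrutinib is a good reference, though at 1 µM it also hits other kinases, including Src family members.

Next is the 10% FBS, which can bind much of the drug. Switch to RPMI or HBSS containing calcium and magnesium with 0.1% BSA, and preincubate for 45 to 60 minutes at 37°C, which particularly helps covalent inhibitors. The third possibility is that your response only partly depends on BTK, especially with a strong stimulus, so try the complexes at your usual dose and a quarter of it, from one preparation.

I'd compare old and fresh drug at 1 µM in both media, each with resting and stimulated DMSO controls, and add fresh drug at 10 and 100 nM in the low-protein medium. If only the fresh drug works, it was the stock, and if both improve without FBS, it was serum. Include a Syk inhibitor, such as R406 at 1 to 2 µM, because Fc receptor signaling depends heavily on Syk. Give each treatment its own unstimulated well, in case it shifts resting CD63, and freeze the supernatants.

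Before then, check that you subtracted the resting signal. With a threefold response, a 30% fall in raw fluorescence is already 45% inhibition, and complete inhibition would only lower it by 67%. Calculate CD63 and CD66b separately, since the granule types can differ in sensitivity.

If fresh drug still gives partial inhibition, run an MPO ELISA on the supernatants, since CD63 also travels on other vesicles and may understate the block in primary granule release. If MPO release persists too, blot for BTK pY223 after a few minutes of stimulation. If that signal is gone, the drug is working and the remaining degranulation doesn't need BTK activity. In that case, use the Syk inhibitor or 100 nM dasatinib as your positive control and move on to your compounds.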